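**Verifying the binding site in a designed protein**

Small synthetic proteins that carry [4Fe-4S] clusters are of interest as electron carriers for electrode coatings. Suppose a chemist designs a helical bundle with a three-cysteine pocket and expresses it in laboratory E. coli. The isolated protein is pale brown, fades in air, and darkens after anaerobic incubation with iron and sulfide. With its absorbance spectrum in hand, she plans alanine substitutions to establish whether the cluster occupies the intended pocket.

Measure every variant both as isolated and after cluster loading, and extend the substitutions to all three pairs and the triple. Loading with excess reagents can probably fill a pocket that has lost one ligand. A single variant may thus emerge from purification with about half the parent's cluster absorbance, yet nearly match the parent afterward. Judged on the final spectrum alone, a successful design could be rejected.

1. Purify all proteins with the same exposure to air and record spectra immediately.
2. Calculate A410/A280 for each and divide by the parent's value to estimate relative occupancy. Single substitutions should show most clearly here.
3. Load all samples identically, desalt, and measure again at equal concentrations.
4. Look for increasing loss as more cysteines are removed. Use the loaded triple to estimate nonspecific absorbance, since a single variant cannot be assumed empty.

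Confirm that the multiple variants still fold, and establish cluster type by iron and sulfide analysis and EPR. This tolerance is documented in few proteins, so let the paired spectra show whether the design shares it.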